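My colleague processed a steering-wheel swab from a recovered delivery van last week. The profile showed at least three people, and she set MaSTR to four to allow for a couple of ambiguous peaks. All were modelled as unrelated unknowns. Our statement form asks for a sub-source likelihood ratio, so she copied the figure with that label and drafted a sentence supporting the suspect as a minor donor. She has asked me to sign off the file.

I would return the file and ask for the Overall likelihood ratio (LR). She has copied the Simple LR, which multiplies across loci without keeping the suspect in one contributor position. That probably lets him match different components at different loci, and an unnecessary fourth component offers extra chances to fit. If only three people left DNA, a non-contributor's Simple LR can be expected to exceed 1, so her figure cannot justify her sentence.

The Overall LR has been labelled "sub-sub-source", but its calculation addresses whether he contributed at all. For her model, it multiplies his locus LRs separately in each of the four positions, adds the four products, and divides by four. Non-contributors generally remain below or around 1 even when the count is one too high.

She should confirm these definitions in our version, run both three and four contributors, and state any change in conclusion. The inflation is documented for few mixtures, so we should measure it by overcounting our own known samples. Our form should also request "Overall LR" by name.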